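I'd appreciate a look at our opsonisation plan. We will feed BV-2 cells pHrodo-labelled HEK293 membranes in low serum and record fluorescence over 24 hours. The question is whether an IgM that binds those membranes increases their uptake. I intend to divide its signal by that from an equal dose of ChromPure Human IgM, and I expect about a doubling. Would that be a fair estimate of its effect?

With this cargo, it should be. Expect that control to match vehicle when BV-2 cells are given HEK293 membranes, so a doubling over control would be about a doubling over basal signal. Myelin is different: there the same product can depress the 24-hour signal and make an antibody look better than it is. An isotype comparison alone cannot show a reader which case applies.

Keep your design, and include wells with cells, membranes and matched buffer on each plate. Run three or more independent experiments. From the background-subtracted areas under the curves, work out antibody over vehicle, antibody over isotype and isotype over vehicle for each run, and obtain confidence intervals on the log scale.

Base the claim of increased uptake on the first interval being above 1, and the claim of specificity on the second. With the third ratio near 1, as expected, go ahead and report your planned fold change as a fair estimate alongside the other two.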